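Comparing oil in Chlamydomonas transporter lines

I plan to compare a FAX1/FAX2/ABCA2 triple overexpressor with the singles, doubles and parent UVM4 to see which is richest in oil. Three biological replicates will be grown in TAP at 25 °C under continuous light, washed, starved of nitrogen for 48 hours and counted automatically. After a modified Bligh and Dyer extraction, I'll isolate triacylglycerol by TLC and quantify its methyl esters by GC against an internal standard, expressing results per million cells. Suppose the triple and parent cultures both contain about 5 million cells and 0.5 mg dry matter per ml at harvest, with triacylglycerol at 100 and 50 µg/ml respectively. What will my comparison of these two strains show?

TLC separates triacylglycerol from the membrane lipids, and GC of its methyl esters against the internal standard gives the amount in the sample. Dividing by the cell count then gives oil per cell.

The triple overexpressor has 100 µg of triacylglycerol in 5 million cells, which is 20 µg per million cells, or 20 pg per cell. The parent has 50 µg in the same number, which is 10 µg per million cells, or 10 pg per cell.

A per-cell comparison could overstate oil richness if the engineered cells were simply heavier, since a cell with twice the mass would hold twice the oil at the same composition. Here, though, both cultures contain 0.5 mg of dry matter per 5 million cells, so both average about 100 pg per cell. Cell mass accounts for none of the difference. Triacylglycerol makes up 20% of dry weight in the triple and 10% in the parent, giving the same ratio as the per-cell figures.

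Both strains go through the same starvation, extraction and analysis, so the measured ratio should be close to this true ratio, with your three biological replicates showing how precisely it is estimated. Where the singles and doubles rank will come from their own measurements.

Your comparison will show about 20 versus 10 µg of triacylglycerol per million cells. After 48 hours without nitrogen, the triple overexpressor is twice as rich in oil as UVM4, whether expressed per cell, per unit dry mass or per millilitre of culture.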